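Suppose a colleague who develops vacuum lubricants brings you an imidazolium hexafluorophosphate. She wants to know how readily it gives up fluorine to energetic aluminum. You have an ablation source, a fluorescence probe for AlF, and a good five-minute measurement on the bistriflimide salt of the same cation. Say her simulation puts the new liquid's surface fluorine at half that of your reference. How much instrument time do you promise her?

Most of you would halve the reference signal and promise ten or twenty minutes. That assumes exposed fluorine is equally productive on every anion, and it isn't. Triflate and bistriflimide both carry CF₃ groups, yet even at similar exposure, triflate gives a tenth as much AlF or less. Tetrafluoroborate can expose far less fluorine than bistriflimide and roughly match its signal. You cannot even count on the direction of the error, so a modest correction factor won't rescue you.

You need a measured response for her anion. Those examples cover few liquids on one apparatus, and they give you no number for hexafluorophosphate. So promise her a pilot. Allow for a signal more than tenfold below the prediction, which here means under 0.05 of the reference. Start at high fluence, alternate the two liquids at that fluence, and integrate over probe delay, stopping before AlF returns from the walls.

Now you have a ratio, r. Divide your five minutes by r if signal shot noise dominates, or by r² if background dominates. Then book the instrument.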